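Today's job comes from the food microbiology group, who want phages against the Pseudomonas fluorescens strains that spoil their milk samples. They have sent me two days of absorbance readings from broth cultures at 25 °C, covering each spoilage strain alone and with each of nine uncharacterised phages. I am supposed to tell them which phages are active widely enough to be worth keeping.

Could any of these be late lysers? I don't know for this species, but cutting the curves where the phage-free cultures level off would hide them, and I might throw out a widely active phage. I'll take infected-to-control area ratios over a uniform 0–24 hours and count strains below 0.8, once I've checked that controls vary less than that. How soon each running ratio dips under 0.8 will be reported apart from coverage. Slower hosts may need longer, so I'll also look through day two for continuing declines.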